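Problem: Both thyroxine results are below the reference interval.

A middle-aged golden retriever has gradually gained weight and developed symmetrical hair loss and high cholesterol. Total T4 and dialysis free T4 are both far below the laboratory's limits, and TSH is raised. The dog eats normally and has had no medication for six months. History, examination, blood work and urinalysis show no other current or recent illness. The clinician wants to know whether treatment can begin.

Most clinicians would diagnose primary hypothyroidism and start levothyroxine, and that is correct here.

Low results become misleading when blood is drawn during another illness. Among sick euthyroid dogs with low total T4, anywhere from a few percent to over half may also have low dialysis free T4. Evidence is mixed between laboratories, so check your own laboratory's figures when testing such patients, and retest them after recovery, two to four weeks after discharge.

This dog has no other illness to recover from and takes nothing that suppresses thyroid hormones. Its signs and raised TSH support the usual reading, so proceed as follows.

1. Record body weight, signs and baseline results.
2. Start levothyroxine at the product's labelled dose, given consistently in relation to meals.
3. Recheck in about four to eight weeks, measuring total T4 four to six hours after a dose at the same laboratory.
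4. Adjust the dose according to that result and the clinical response, allowing several months for the coat to regrow.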